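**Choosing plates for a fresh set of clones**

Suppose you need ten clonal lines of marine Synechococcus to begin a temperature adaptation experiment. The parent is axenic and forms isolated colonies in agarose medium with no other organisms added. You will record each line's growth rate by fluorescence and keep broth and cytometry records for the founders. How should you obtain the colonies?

**Assessment.** Pour plating causes trouble when the starting culture contains heterotrophic bacteria, which often remain in the picked colonies. For such cultures it is worth drying dilute spots on a filter over agar containing live helpers. Your parent is axenic, so there is nothing to exclude, and it makes colonies unaided. Ordinary pour plates are sufficient.

**Procedure.**

1. Grow the parent to exponential phase and count it. Run the routine purity checks: marine broth beside a sterile-medium control for three days, and flow cytometry for SYBR Green-stained cells without chlorophyll.
2. Make sterile 0.3% low-melting-point agarose in seawater. As it cools, add Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate.
3. Prepare tenfold dilutions of the culture in sterile medium. Plan to plate several, since not every cell will form a colony.
4. When the agarose has cooled to a temperature the strain tolerates but is still liquid, mix in the cells and pour. Leave one plate uninoculated as a check on the medium.
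5. Let the plates set, seal them and incubate them upright under the strain's usual light and temperature. Allow several weeks.
6. Choose sparse plates, where a well-separated colony probably comes from one cell. Pick more than ten colonies, each with a fresh sterile tip into 200 µL of Pro99, so that you have spares.
7. Put 20 µL of each pick into 180 µL of marine broth. Check the grown picks by flow cytometry, and repeat after scale-up to catch anything introduced during handling.

**Decision.** Clone by standard pour plating and start the adaptation experiment with ten lines that pass these checks.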